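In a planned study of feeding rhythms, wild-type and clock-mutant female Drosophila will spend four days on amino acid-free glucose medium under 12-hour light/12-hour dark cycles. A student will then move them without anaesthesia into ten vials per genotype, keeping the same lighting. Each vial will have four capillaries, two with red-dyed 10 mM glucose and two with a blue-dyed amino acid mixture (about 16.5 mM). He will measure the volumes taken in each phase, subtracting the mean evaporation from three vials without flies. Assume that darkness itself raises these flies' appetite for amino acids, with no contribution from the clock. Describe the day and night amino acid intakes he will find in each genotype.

Because both genotypes stay under light and dark cycles, both receive the cue that you assume drives appetite, and losing the clock should not remove that response.

I did consider whether the glucose capillaries could distort amino acid drinking. To hide or create a rhythm, glucose would have to fill or satiate the flies much more in one phase. At 10 mM, or about 0.18%, it is weakly sweet and offers little energy, and it cannot satisfy an amino acid deficit built up over four days. It is also available throughout, so it may shift the totals but is unlikely to reverse the pattern. Evaporation could differ with the lights on, but subtracting the fly-free losses for each matching phase deals with that.

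He should therefore find lower amino acid intake by day and higher intake at night in both wild-type and clock-mutant females. The night-time rise should be broadly similar, although absolute volumes may differ between strains and cannot be predicted from these details. Its persistence in the mutants is what a direct effect of darkness predicts, whereas a rise that required the clock would be lost or weakened in them.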